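One measurement cannot separate things that happen to give the same reading. In magnetic resonance spectra of mouse lumbar spinal cord, the peak conventionally called myo-inositol is probably mostly glycine. The two resonate almost together, so a rise can be credited to the wrong molecule.

Similarly, biochemists use product length to count a copying enzyme's jumps to a new template. Jumps to another copy of the old template can give the same length, inflating the count until sequencing sorts them out. Both measurements need independent evidence of identity.

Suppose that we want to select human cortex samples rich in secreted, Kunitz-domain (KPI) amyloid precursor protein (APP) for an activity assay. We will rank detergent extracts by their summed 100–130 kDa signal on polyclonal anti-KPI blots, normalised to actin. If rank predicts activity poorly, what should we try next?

Question the ranking before changing the assay. Like the peak and the product length, this window has several occupants, so samples rich in the wrong ones could rank too high.

Anti-KPI can show a band near 100 kDa, possibly immature APP or its cousin APLP2, that antibodies to the cut ends of secreted sAPPα and sAPPβ ignore. Co-probe with cleavage-specific anti-sAPPα in another colour, and measure only the KPI band matching its upper band. Even this can contain full-length APP and represents pooled APP-KPI. To select for secreted forms, rerank using the upper band from each cleavage-specific antibody.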